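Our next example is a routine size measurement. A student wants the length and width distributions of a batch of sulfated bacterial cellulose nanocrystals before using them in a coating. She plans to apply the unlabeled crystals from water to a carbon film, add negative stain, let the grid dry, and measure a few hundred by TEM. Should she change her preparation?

You may remember that drying causes trouble when GFP-labeled crystals are mapped wet and then sought again by TEM. They move and tend to clump, which is why we deposit those in gelatin. But look at her sample. It carries no label, and she has no earlier image whose positions must be preserved. Unlabeled sulfated crystals form only small aggregates when negatively stained, so she can size them perfectly well. She should stain and dry the grid as planned, without gelatin, and measure the crystals whose outlines are distinct.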